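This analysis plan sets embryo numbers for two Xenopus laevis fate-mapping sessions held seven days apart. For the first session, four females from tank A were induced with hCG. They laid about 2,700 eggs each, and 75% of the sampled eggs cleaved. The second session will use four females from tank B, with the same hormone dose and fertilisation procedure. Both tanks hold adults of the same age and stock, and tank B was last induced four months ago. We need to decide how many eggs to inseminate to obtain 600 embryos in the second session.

The natural first choice is to divide the target by the cleavage proportion already measured, and here that is correct. A reduction to about two-thirds of that proportion is prudent when the same females are induced again after seven days, since they lay as many eggs but these may fertilise less well. Our second session uses different females with four months of rest, so no such reduction applies. We will inseminate 600 / 0.75 = 800 eggs, keep the clutches separate, and top up if early cleavage counts are low.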